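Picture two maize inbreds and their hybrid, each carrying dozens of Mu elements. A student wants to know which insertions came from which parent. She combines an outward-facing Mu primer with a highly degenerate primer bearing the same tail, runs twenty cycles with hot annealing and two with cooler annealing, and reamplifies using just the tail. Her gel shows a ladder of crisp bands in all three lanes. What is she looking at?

These bands arise when strands acquire a tail at each end. The hot cycles stockpile Mu flanks with one tail attached, so they need just one inefficient degenerate priming. Unrelated DNA needs two, and a small probability squared is tiny. Merely counting binding sites misses that. She should therefore expect real junctions, provided she keeps the cooler cycles few, ideally one to three. This explanation is inferred from limited evidence, so she should check that neither primer alone yields bands after reamplification, and that cloned bands read through Mu into flanking DNA.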